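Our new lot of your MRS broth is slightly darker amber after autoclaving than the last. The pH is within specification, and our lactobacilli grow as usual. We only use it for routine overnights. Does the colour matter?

No, a slightly darker amber doesn't matter here. With the pH in specification and your lactobacilli growing normally, carry on using it for overnights.

MRS browns during autoclaving as glucose reacts with amino compounds, and the peptones and extracts naturally vary in colour between lots. To keep browning down, follow the label's cycle and unload promptly once it is safe. If you ever measure OD, blank with uninoculated broth from the same batch.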